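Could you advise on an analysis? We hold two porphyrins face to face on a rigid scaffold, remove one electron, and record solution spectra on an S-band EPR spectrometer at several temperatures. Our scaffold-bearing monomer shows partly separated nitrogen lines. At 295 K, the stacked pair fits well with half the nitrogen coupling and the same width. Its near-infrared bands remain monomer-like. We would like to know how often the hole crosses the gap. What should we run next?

Book ¹H ENDOR on frozen samples of both compounds. Unresolved proton splittings contribute to your widths at S-band too, and hopping across a stack averages them. That narrowing can mask exchange broadening, so your fit demonstrates neither the fast limit nor that nitrogen alone will suffice.

If the ENDOR spectra agree, extract the largest isotropic proton couplings and exchange them alongside nitrogen. Switch exchange off to refit the monomer's remaining width at each temperature on your instrument. Lock those widths before fitting rates. This approach has had little testing, so run a proton-free fit for comparison.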